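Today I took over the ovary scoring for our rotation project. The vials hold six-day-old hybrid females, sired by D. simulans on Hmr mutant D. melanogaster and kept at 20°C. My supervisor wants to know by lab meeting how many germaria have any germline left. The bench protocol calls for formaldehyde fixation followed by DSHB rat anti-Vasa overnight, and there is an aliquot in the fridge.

Whose Vasa will those cells contain? As far as anyone has detected, it is just the father's until stage 3 is over, and this aliquot recognizes just the mother's. I could mistake invisible germ cells for missing ones. I will borrow a polyclonal, make sure it lights up both simulans and melanogaster germaria, and take my hybrid counts from that channel. Since little is known about how general the lag is, I will put the rat antibody on the same samples and note how many occupied germaria it overlooks.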